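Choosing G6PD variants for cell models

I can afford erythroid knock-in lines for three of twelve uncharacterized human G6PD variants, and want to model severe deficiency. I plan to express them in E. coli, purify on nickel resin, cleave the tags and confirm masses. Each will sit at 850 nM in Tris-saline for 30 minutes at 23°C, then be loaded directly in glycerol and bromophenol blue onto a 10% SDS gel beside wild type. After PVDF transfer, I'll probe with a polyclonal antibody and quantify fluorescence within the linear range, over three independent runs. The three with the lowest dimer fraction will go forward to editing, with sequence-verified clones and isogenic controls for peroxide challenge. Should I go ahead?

The three editing slots depend on what a dimer band means on this gel, so I'll start there. G6PD subunits associate noncovalently into dimers and tetramers. Leaving out heat, reductant and detergent at loading protects them only until SDS from the running buffer and gel reaches them. I would expect much of the protein, including wild type, to dissociate then, and nothing in the incubation locks in its earlier state.

Could wild type in the next lane correct for that loss? Only if every variant lost the same proportion of its dimers, and I see no reason to assume so. A substitution can change detergent resistance without changing assembly in solution. It can also expose cysteines, allowing disulfide-linked pairs to form in buffer without reductant. A badly folded variant might then show more apparent dimer than wild type and be passed over, quite reproducibly.

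I am less worried about tags or truncation, since cleavage and mass confirmation address both. A polyclonal antibody is unlikely to lose much binding through one substitution, and linear detection deals with saturation. Neither can recover dimers lost during electrophoresis, though.

Size-exclusion chromatography would measure assembly more faithfully, but would it select for severe deficiency? Many severe variants affect the dimer interface or structural NADP+ site, so the idea is reasonable. Still, a variant could dimerize at 850 nM yet catalyze poorly or decay quickly at body temperature, which matters greatly in red cells that cannot replace their enzyme.

I would not choose the lines from this blot, as I am fairly confident it risks misranking them. My one change is to replace it with an NADPH-formation assay at 340 nm, run at matched enzyme and NADP+ concentrations before and after timed incubation at 37°C. Take the three variants with the least surviving activity relative to wild type into editing and peroxide challenge as planned.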